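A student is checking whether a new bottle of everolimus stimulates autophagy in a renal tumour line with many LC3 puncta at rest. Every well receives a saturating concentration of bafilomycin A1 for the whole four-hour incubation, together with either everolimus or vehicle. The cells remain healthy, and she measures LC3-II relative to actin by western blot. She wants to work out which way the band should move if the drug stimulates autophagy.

Most people would look for a stronger band. To check this, let LC3-II level L form at rate F and clear with rate constant k:

dL/dt = F − kL.

At steady state, L = F/k. In high-flux cells, active inhibitor can raise k more than F, lowering L.

Here, however, bafilomycin blocks lysosomal degradation in every well, so k is approximately zero and

L(t) ≈ L(0) + Ft.

Both groups share L(0), so their difference reflects formation alone. The usual reading holds, and she should take a stronger band with everolimus as increased formation.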